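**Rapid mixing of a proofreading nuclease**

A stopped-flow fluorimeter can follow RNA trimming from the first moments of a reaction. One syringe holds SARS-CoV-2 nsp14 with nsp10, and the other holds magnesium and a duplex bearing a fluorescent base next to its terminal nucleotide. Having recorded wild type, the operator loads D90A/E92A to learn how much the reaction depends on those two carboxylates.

The customary procedure reuses the wild-type acquisition time, which may end before a slow mutant produces any signal. A penultimate 2-aminopurine needs two excisions, and slower catalysis should lengthen the wait.

Whether this mutant works at all is contested. A delayed, nsp10-dependent rise is possible on limited evidence, yet other laboratories see no cleavage by FRET or gels, for unknown reasons. Each preparation therefore needs testing.

Record far beyond the wild-type plateau, taking enzyme-free shots as zero. Convert signals with equimolar standards, using (F − F_RNA)/(F_free − F_RNA), and compare lags and subsequent slopes per unit enzyme.

Before attributing a rise to RNase, make matched shots of separately purified nsp10, each nsp14 variant alone, and each mixture. Activity that requires both subunits supports intrinsic catalysis, whereas similar activity from one suggests contamination. Wild-type carryover escapes this test, so clean the flow path thoroughly.

Finally, check the same stock on a gel, and report activity as detected or not detected, with the conditions and detection limit.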